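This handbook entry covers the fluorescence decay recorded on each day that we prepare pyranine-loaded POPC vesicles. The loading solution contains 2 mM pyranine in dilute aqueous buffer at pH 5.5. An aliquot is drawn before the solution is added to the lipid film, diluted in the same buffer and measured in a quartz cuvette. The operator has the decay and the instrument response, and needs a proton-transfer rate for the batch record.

Most people would begin with the bulk-water rate of about 9 ns⁻¹, and here they would be right. That expectation becomes unsafe when the signal comes from dye trapped inside phosphatidylcholine vesicles, where limited evidence points to a rate about half as large, probably through membrane interaction. This aliquot was drawn before the solution met any lipid, so analyze it as ordinary free dye.

1. Use the diluted aliquot without gel filtration. The free dye is the population you want, and there are no vesicles to separate from it.

2. Confirm that excitation was near 400 nm and detection was at 440–470 nm. These settings follow the protonated form, which predominates in the ground state at pH 5.5.

3. Fit the initial decay with the instrument response included. Transfer takes roughly 110 ps, so instrumental broadening can otherwise make it look slower.

4. Start the transfer rate at 9 ns⁻¹ and let it float, so that the record contains a measurement. The early intensity falls at approximately k_PT + 1/τ, with τ ≈ 5.5 ns, so subtract the small lifetime term if your software reports the total.

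5. Keep the long tail out of that fit, because it comes from protons recombining with the excited dye. To inspect it, plot I(t)exp(t/τ) on log-log axes. Three-dimensional diffusion gives a late slope near −3/2, though buffer can alter this by capturing protons.

6. Compare the fitted rate directly with the bulk value. Agreement is expected and needs no further control. If they differ substantially, check the instrument response, the fitting window and the composition of the solution.

7. Enter the rate with the buffer, pH and temperature, and label it as free dye in loading buffer so that later readers know which sample it describes.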